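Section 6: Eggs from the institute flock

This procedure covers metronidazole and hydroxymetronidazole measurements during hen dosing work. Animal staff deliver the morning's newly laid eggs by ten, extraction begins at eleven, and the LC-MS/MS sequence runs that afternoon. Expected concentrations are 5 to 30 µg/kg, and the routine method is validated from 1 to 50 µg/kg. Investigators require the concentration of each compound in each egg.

Eggs that wait a month in a refrigerator can lose well over half of these residues, so delayed work calls for prompt freezing at −20 °C or a method sensitive enough for the remainder. These eggs are measured on the day of lay, and the routine method applies unchanged.

1. Log the collection and extraction times, so that each result carries its handling history.

2. Homogenise each egg separately, because yolk and white may differ in concentration.

3. Add deuterated internal standards and extract normally. The expected levels are comfortably quantifiable without further concentration.

4. Calibrate in blank egg from 1 to 50 µg/kg, since this brackets what the samples will contain that afternoon.

5. Run blanks and freshly spiked controls. These test contamination and recovery, which are the relevant concerns for fresh samples.

6. Freeze spare single-use portions at −20 °C straight away, so that repeats remain possible during the following month.

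7. Report the measured values directly, because there has been no appreciable storage in which to lose residues.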